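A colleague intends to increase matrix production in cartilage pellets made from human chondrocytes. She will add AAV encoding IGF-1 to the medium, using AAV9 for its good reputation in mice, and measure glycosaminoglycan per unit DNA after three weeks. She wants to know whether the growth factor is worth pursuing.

Unchanged matrix could simply mean that few cells received the gene. In human stem-cell-derived kidney organoids, AAV9 barely labels anything while AAV6 labels broadly. My own guess is receptor use, but the gap persists in monolayers, so penetration alone cannot explain it. Cartilage need not share that preference. She should give a few pellets AAV9 or AAV6 with identical GFP cassettes and doses, keep untransduced controls, and section at 72 hours and about a week. If AAV6 clearly labels more chondrocytes without harm, she should use it for IGF-1.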